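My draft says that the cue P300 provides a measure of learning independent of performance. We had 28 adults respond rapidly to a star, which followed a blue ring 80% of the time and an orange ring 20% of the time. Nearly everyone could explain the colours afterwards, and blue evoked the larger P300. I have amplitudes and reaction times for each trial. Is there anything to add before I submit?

That sentence needs testing, because even informed participants prepare only sometimes, and the enhancement may mark those occasions. Pair blue and orange trials within people at reaction-time tolerances of 5, 10 and 15 ms, and average blue minus orange. Next, take blue trials only and subtract slowest-third from fastest-third amplitude. If pairing abolishes your effect while the speed split mimics it, write "proactive cue use" instead. If it withstands every tolerance, claim cue sensitivity beyond speed. Other groups report mixed outcomes, so let your own check settle the wording.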